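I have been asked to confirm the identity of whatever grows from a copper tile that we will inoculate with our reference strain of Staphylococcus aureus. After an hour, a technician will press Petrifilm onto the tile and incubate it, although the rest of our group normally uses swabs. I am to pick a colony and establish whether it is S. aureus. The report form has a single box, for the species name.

Does the choice of Petrifilm matter here? It would if I were comparing counts. With certain S. aureus strains on copper, pressed films commonly yield hundreds of times more colonies than swabs, so a comparison has to stay with one method. But the form asks only for a species name, and recovering more or fewer colonies cannot change the identity of the one I pick. Parallel swabbing would add nothing. I will streak the colony to purity, run our usual identification with its controls, and enter the name.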